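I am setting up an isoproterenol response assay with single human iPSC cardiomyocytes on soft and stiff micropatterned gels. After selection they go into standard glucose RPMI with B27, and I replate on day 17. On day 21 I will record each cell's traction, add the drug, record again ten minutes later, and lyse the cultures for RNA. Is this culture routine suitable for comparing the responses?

Force in isolated cardiomyocytes can depend on feeding history, with glucose-fed cells starting stronger but failing sooner over the following weeks, notably on stiff substrates. That is why tracking to day 40 calls for continued lactate purification medium. Your recordings all finish on day 21, so keep your glucose routine. Include vehicle controls, divide each cell's treated force by its baseline, and compare geometric means. Should you later extend the assay by weeks, test both media to the endpoint, as lactate's benefit is inconsistent between labs.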